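Fluorescent reporters that look similarly bright in stably transformed cotton callus can diverge as somatic embryos form, even with the same vector and promoter. G3GFP, sfGFP and Clover are all strong in callus, but in embryos four months after transformation, G3GFP is pale while the other two stay bright. Choosing a reporter from callus or transient tobacco assays can therefore mislead, because all three look good there.

The doubled 35S promoter can drive strong fluorescence in these embryos, so general promoter inactivity does not explain the fading. The variant itself is a possible cause, but so is silencing in particular lines, and the mechanism is unknown.

For cotton regeneration with this promoter, proceed as follows, keeping several independent lines whichever reporter you choose.

1. For green, use sfGFP or Clover rather than G3GFP. Both remain visible in regenerated plants and their offspring. They dim in older, chlorophyll-rich tissue, so image young tissue where you can.

2. For red, use tdTomato or mCherry rather than mRuby2, which starts relatively weak in callus and is barely detectable in embryos. tdTomato is brighter than mCherry but twice its size, which may matter in protein fusions.

3. If you need another green or red variant, grow about ten independent fluorescent lines alongside ten expressing a recommended same-color reporter, matching vector and promoter. Image each as callus and stage-matched four-month embryos with fixed, unsaturated settings, subtracting empty-vector background. If the candidate-to-reference brightness ratio falls between stages in nearly all lines, switch reporters. If only some lines fade, keep the bright ones. If embryos stay bright, keep the candidate and confirm it in your target organs. If both reporters fade throughout, troubleshoot expression and imaging first.

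These rankings are qualitative and are established in the cultivar YZ1, with the pK7WG2.0 vector and doubled 35S promoter. For yellow or cyan, EYFP, YPet, mVenus, ECFP and mCerulean remain visible in regenerated roots and leaves. Practical experience suggests that G3GFP works in other crops. With another species, cultivar or promoter, follow several independent lines through differentiation before relying on a reporter.

A transient tobacco assay is enough to confirm that a construct makes a fluorescent product, and a callus check is enough when the experiment ends in callus or its protoplasts. When a green or red signal must last through cotton regeneration, choose sfGFP, Clover, tdTomato or mCherry, and judge alternatives after differentiation.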